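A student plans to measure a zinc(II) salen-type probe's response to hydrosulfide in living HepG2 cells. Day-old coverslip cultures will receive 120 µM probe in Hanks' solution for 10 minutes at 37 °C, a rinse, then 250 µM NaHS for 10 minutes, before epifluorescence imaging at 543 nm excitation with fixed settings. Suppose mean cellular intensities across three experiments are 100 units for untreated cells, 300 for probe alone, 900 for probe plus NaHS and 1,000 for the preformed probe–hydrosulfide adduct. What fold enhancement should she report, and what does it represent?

She should report a fourfold enhancement, representing the increase in probe fluorescence in cells given 250 µM NaHS relative to cells given probe alone.

The 100 units in untreated cells are autofluorescence and background, so they must be subtracted from both readings: (900 − 100)/(300 − 100) = 4. The raw ratio of three understates the response, while dividing by the untreated value to get nine wrongly credits hydrosulfide with the probe's own fluorescence.

A loading concentration of 120 µM might raise the question of toxicity. However, loading lasts only 10 minutes and imaging follows about 10 minutes later, leaving little time for anything short of acute membrane damage. Both groups in the ratio also receive the same load, so probe toxicity is an unlikely explanation for their difference.

The preformed adduct gives 900 corrected units, or 4.5 times the probe alone. The response to NaHS reaches about 89% of that signal, consistent with the adduct forming inside the cells when hydrosulfide is supplied externally.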